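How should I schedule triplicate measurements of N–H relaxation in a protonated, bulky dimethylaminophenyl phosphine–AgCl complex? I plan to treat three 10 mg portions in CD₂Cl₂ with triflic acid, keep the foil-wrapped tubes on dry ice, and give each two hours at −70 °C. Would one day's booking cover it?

Best answer: Light is the usual fear with silver, but your foil takes care of that. Your timetable, though, assumes that the acid's anion is a bystander. When a metal exchanges partners readily and can leave as a solid, the anions on offer may decide whether it stays dissolved.

Triflate offers silver little to hold. Even at −70 °C, AgCl drops out and the proton lands on phosphorus, so you would spend the day on three tubes of phosphonium salt.

Use HCl. Extra chloride sounds like a way to precipitate silver, yet it apparently retains it as a soluble ammonium/P–AgCl₂⁻ zwitterion. Book a pilot session first, adding one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) over dry ice. Look for N–H near 10 ppm at −70 °C, then warm to −60 and −50 °C to resolve the Ag–P doublet under proton decoupling. Once you see both, schedule the triplicates at a single temperature no higher than −50 °C, above which the product slowly decomposes.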